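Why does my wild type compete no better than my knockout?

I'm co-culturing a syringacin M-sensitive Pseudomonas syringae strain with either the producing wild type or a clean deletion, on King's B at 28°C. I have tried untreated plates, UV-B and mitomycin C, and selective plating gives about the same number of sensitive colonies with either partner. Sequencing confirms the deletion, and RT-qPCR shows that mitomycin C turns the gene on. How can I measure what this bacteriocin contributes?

Accepted answer: Your cells are probably making the protein and holding on to it. No dedicated lysis gene is known for syringacin M, and RT-qPCR cannot tell you whether anything reached the neighbours. **Let the strains grow together, dry them together, and give them fresh medium before you count.** Drying sets the bacteriocin free, apparently as producers die, and you see the suppression after regrowth.

On the first day, overlay King's B with 0.5% agar containing 1 mM CaCl₂, which improves activity, and set 6 mm filter paper discs on top. Wash your overnights and adjust them to OD600 0.01. Mix the target 1:1 with the wild type in one tube and with the knockout in another. Apply 5 µL per disc and leave for 16 hours at 28°C.

On the second day, put the discs in an open, empty Petri dish and close it inside a larger tub holding saturated MgCl₂. This gives about 33% relative humidity. Leave them for 4 hours at room temperature, while a set from each tube stays undried. Harvest spare discs right before and right after this step. Place the rest on new overlay plates at 28°C, and skip any rinse, which could carry the bacteriocin away.

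At 48 hours from spotting, plate selectively for both strains and work out log10(target CFU with knockout / target CFU with wild type). Expect roughly zero from the undried set and a positive number from the dried set. A fall from undried to dried proves nothing alone, because drying kills the target too.

Your spare discs should show around two logs of producer death. If they are well off that, alter the drying time first. Also confirm that wild type and knockout grow back to similar levels. If there is still no suppression, use tagged bacteriocin and immunoblot cell-free washes from dried and undried discs.

This has only been established for one strain pair. Drying might also concentrate the protein or aid its uptake, and other induction regimens have not been ruled out.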